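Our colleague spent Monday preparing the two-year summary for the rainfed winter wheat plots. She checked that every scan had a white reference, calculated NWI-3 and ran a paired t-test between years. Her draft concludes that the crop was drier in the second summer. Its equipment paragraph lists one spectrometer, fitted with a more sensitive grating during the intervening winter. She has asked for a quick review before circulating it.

The conclusion is not yet supported, because year and grating changed together. A new grating can move this index even with good white references.

Borrow a unit with the former optics and scan wet and dry plots simultaneously with both, keeping setup and processing alike. Add the average old-minus-new difference to year two, or use Deming regression if it varies with the index. Check on reserved plots before retesting, allowing for calibration error and for the substitute only approximating the original. Failing that, state that season and instrument effects cannot be separated.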